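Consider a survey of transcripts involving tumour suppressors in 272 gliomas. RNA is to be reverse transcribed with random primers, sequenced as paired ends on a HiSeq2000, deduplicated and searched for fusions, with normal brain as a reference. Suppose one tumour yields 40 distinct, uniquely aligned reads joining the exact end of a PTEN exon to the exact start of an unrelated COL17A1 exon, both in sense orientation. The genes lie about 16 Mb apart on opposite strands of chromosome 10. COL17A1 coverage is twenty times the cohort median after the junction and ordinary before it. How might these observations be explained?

The tumour most likely expresses a real PTEN–COL17A1 fusion, produced by an inversion or a more complex rearrangement of chromosome 10.

Because the genes lie far apart on opposite strands, read-through cannot join them. An inversion with a breakpoint in an intron of each gene would put them in the same orientation, and splicing would then give the exact exon junction. The PTEN promoter would drive only the downstream COL17A1 exons, explaining the step in coverage.

Could library preparation or misalignment have created the reads? Ligation and template-switching chimeras are usually scattered and have little reason to fall on splice boundaries, whereas these 40 distinct reads share one. Unique alignment to unrelated genes argues against mismapping, and neither error would raise COL17A1 coverage twentyfold from precisely that exon onwards. An artefact can be set aside.

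The rearrangement separates the start of PTEN from its remaining exons, so its likely consequence is loss of function of that copy of the tumour suppressor.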